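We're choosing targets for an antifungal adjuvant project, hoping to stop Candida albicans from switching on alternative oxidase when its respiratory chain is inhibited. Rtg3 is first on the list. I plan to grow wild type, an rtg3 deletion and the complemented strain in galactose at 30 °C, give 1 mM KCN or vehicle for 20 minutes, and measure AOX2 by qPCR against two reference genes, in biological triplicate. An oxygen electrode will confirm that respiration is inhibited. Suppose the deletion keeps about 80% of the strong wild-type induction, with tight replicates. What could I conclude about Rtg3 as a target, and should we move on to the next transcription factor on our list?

Within moments of addition, cyanide enters the cell as HCN and blocks cytochrome oxidase. Some can escape from the flask, but the electrode and the strong wild-type induction would show that enough remained. Twenty minutes is evidently sufficient for transcription, and two reference genes with tight replicates make a measurement accident unlikely.

Does galactose complicate things? Rtg3 contributes to galactose utilisation in Candida, so the mutant may begin in a different metabolic state. Your vehicle samples would expose a shifted AOX2 baseline, however, and the complemented strain would show whether the shift belongs to the deletion.

What else does the cell experience during those minutes? Cyanide also binds other metalloproteins, including catalase and copper-zinc superoxide dismutase, and it is itself a poison that the cell may detect. The AOX2 promoter could therefore receive both a signal from stalled respiration and a separate signal peculiar to cyanide. If Rtg3 carries the first, the second might sustain most of the induction in its absence. The electrode cannot distinguish these, because oxygen consumption falls either way.

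That bypass is a risk, and ordinary redundancy among transcription factors could give the same 80%. But the two readings lead to different decisions. Your adjuvant would be paired with a drug that inhibits respiration, and that drug will not be cyanide. Rtg3 is also a natural carrier of mitochondrial stress signals, so discarding it on one chemically promiscuous stimulus could lose a useful target.

You could conclude that Rtg3 is largely dispensable for early AOX2 induction by cyanide in galactose, but I would not move on yet. Run the same three strains with antimycin A, which blocks complex III, using its own vehicle and a dose that gives comparable inhibition on the electrode. If the deletion loses most of the induction and complementation restores it, keep Rtg3 and use antimycin for the remaining candidates. If induction again stays near wild-type levels, deprioritise Rtg3 as a single target and go to the next factor.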